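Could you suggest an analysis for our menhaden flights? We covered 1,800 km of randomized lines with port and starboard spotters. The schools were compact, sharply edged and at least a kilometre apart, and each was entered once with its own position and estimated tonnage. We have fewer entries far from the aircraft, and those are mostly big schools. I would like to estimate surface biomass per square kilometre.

Use ordinary distance sampling. Your pattern can mislead when spotters divide loose clusters nearby and combine them at range, leaving tonnage per distance band unchanged. Your isolated, individually entered schools allow no such regrouping, so the decline indicates real misses.

Fit a detection function with school tonnage as a covariate and check its fit. Then calculate Σ(B/p)/(2wL), using each school's tonnage B and detection probability p, truncation distance w and effort L. Resample lines for confidence limits. The figure is absolute only if surface schools on the trackline are always seen.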